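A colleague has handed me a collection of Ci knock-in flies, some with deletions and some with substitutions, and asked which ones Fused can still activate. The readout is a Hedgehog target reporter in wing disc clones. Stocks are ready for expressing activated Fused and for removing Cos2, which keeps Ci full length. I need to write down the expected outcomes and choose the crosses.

My first instinct is to do everything without Cos2, but that could make responsive alleles look dead. In that background Fused still stimulates intact Ci strongly, whereas losing a site cluster tends to turn stimulation into inhibition.

So I will first list each allele's lost sites, checking S218, S286/T294, S1230, S1382 and any others reported. Any cluster loss earns a prediction of down or flat without Cos2, even for a hyperactive deletion. If acidic mimics occupy other sites, I expect little change.

Each knock-in will be the only Ci, with matched wild-type dosage. I need baselines from cos2 clones and discs lacking Fused kinase activity. Then I will compare smo clones with and without activated Fused, in both Cos2 states, normalizing to same-experiment wild-type borders and testing the difference two-sided. Wild type must rise without Cos2. Full-length Ci and Engrailed stains will help expose protein loss and saturation.

The evidence behind my predictions is slim, so I will confirm attributions with point mutants. No allele gets labeled unresponsive until I compare its border with and without the kinase.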